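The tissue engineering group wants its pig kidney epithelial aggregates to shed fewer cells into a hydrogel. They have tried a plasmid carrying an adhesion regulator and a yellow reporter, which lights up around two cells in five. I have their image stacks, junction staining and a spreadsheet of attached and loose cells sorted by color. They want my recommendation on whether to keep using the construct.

Their decision depends on whether the whole aggregate sheds less. Yellow cells could stay put while causing the cells beside them to let go. Ranking one color against the other would then have me recommend a construct that worsens shedding.

I will therefore request aggregates transfected with the reporter alone, grown in different wells at the same size and yellow fraction. In every independent preparation, I will divide loose cells by total cells and subtract the reporter-only value from the construct value. A reliably negative difference is what would justify keeping it. Next I will make that subtraction for yellow cells alone and for uncolored cells alone, to see who is responding.

Junctional E-cadherin gets the same treatment, with surface and core assessed separately under fixed acquisition settings.

I do not know that this regulator affects neighbors at all. If uncolored cells match their counterparts in the control wells, comparing within aggregates becomes reasonable. If they differ, I will test tagged, never-transfected cells in both mixtures, because plasmid loss could also explain it.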